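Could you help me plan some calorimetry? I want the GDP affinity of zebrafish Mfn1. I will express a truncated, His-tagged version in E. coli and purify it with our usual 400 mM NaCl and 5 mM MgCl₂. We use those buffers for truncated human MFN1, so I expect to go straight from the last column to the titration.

First denature a known quantity and assay released GDP and GTP by HPLC against standards. Truncated human MFN1 needs no stripping, but truncated human MFN2 leaves those buffers nucleotide-loaded and mainly dimeric, which skews binding measurements. Your fish protein could resemble either.

If you find nucleotide, try 1 M NaCl through lysis and Ni-NTA, then 800 mM NaCl for overnight dialysis, with no magnesium before gel filtration. If this treatment works by loosening nucleotide binding and weakening dimers, it may well transfer to your protein. Repeat the assay, and book the calorimeter once the sites test empty.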